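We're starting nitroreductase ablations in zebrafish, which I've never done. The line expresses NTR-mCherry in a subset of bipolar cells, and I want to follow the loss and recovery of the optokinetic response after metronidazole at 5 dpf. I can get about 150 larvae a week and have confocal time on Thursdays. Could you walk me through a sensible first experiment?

Start with one 24-hour treatment and follow individual larvae for a week. Spawn on Friday, so that 5 dpf falls on Wednesday and your confocal days catch loss at 6 dpf and regeneration at 13.

1. At 4 dpf, sort for similar mCherry brightness. Avoid PTU, which can affect vision.
2. Set up four groups of 24: positive and negative siblings, each with drug or vehicle. Treated negatives reveal drug toxicity.
3. At 5 dpf, record baseline responses in 3% methylcellulose. Measure slow-phase velocity at several contrasts, since strong gratings can hide partial deficits.
4. Treat in the dark with fresh 10 mM metronidazole (1.71 mg/ml) in embryo medium with 0.1% DMSO. If the line uses NTR 2.0, start nearer 0.1 to 1 mM.
5. On Thursday, rinse three times and allow several hours in the light before testing. Fix six per group and image dissected eyes, as pigment obscures live imaging.
6. Retest at 7, 9 and 13 dpf at the same hour, then image again. Feed rotifers from washout, because starvation mimics failed recovery, and check that your approval covers these ages.

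If cells survive, extend treatment to 48 hours. If they vanish but the response persists, try finer or faster gratings before concluding that the subset is dispensable.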